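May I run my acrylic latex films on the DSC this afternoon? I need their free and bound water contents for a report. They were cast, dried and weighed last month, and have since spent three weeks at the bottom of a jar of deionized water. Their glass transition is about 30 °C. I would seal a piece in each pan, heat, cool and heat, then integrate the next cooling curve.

Yes, go ahead. Same-day runs undercount bound water when dry film first meets water in the pan, probably because it needs about a week to work its way in. Your pieces have already been submerged for three, so they need no further preparation. Weigh them as loaded and run your program. Divide the heat of the peak near −20 °C by your stated crystallization enthalpy to get free water. Subtract that from the gain over dry mass to get bound water, and report both per gram of polymer, noting the three weeks.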